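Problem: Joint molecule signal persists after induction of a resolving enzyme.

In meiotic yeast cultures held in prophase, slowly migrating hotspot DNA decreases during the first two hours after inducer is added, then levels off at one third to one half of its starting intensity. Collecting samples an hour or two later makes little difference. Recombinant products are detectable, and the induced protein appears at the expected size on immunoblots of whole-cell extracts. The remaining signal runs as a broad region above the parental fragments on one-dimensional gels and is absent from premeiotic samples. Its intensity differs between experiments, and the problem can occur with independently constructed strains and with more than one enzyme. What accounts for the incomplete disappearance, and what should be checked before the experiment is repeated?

The likeliest explanation is that only some cells make enough enzyme. They clear their joint molecules within two hours, while the rest retain theirs. An immunoblot averages over both groups, and a varying responsive fraction would explain why the plateau shifts between experiments and occurs with different enzymes.

Check this first by immunostaining fixed cells two hours after induction and scoring about 200 for nuclear enzyme. If the negative fraction of meiotic cells roughly matches the residual signal, improve induction. Use integrated constructs, ideally homozygous, and fresh inducer, typically 1 µM estradiol for Gal4-ER. Induce at about seven hours in well-aerated cultures, after confirming synchrony by flow cytometry or Zip1 staining.

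If nearly all cells express the enzyme, the remainder may be poor substrates. Junctions can be shielded by ZMM proteins, while strand invasion intermediates and multichromatid molecules may be cut inefficiently. A broad region on a one-dimensional gel cannot distinguish these, so compare psoralen-crosslinked DNA from before induction and from the plateau on two-dimensional gels. An unchanged but fainter pattern suggests unresponsive cells, whereas enrichment of one species suggests selective resistance.

The third possibility is replenishment. Breaks continue to form during ndt80Δ arrest, so slow cleavage can balance new joint molecule formation. Products should then keep rising while the signal stays flat, which you can check on existing blots against uninduced controls. A more active enzyme should help, or you can stop new breaks once junctions have accumulated, using Rec104 anchor-away about an hour before induction. Remember that Mus81-Mms4 needs Cdc5 for full activity, and that Yen1 is inhibited in prophase unless you use Yen1-ON.

In the repeat, include vehicle and inducible Cdc5 controls, sample hourly, and fix cells alongside each DNA sample. Quantify joint molecules as a fraction of total lane signal. If Cdc5 clears them but your uniformly expressed enzyme does not, activity or access is limiting. If neither works despite good induction, test for incomplete digestion by repurifying and redigesting the DNA.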